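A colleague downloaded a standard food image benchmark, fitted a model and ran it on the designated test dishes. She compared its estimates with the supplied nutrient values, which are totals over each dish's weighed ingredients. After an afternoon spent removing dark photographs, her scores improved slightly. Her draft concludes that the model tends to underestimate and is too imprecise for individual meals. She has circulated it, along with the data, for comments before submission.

Check first whether the reference dishes could physically exist. Just a few grossly overstated ingredient weights can produce both the underestimation and the imprecision described, and discarding dark photographs repairs no label.

Restore those photographs, then have someone who has not seen the predictions summarize every target by split, using quartiles, SD and extremes. They should also test ingredient weights against normal servings and stated totals, since a credible dish mass guarantees little.

Flagged dishes need a look at their images. Only independent evidence warrants altering a weight, after which mass and all nutrients must be recalculated. Truly large servings remain, unrecoverable records leave the corrected version, and every decision is logged.

The draft should then show original and corrected results side by side, with the numbers altered and excluded. Both need MAE, MAE as a percentage of their own reference mean, and Bland–Altman limits, calculated as the mean of prediction minus reference ± 1.96 SD of those differences. Points still isolated on the plots deserve inspection but no automatic removal. If the labels are sound, a single evaluation is sufficient.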